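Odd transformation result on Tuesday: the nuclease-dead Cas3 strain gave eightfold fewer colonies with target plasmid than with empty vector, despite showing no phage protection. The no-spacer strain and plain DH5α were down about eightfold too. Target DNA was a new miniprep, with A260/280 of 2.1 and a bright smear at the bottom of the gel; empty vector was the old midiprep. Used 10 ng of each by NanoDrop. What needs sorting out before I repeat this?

Sort out the DNA concentration. The smear and high A260/280 point to RNA inflating the NanoDrop reading, so you probably added nearer 1 ng of target plasmid. The same drop in plain DH5α means there's no sign of interference by dead Cas3.

1. Prep both plasmids side by side with fresh RNase A in the resuspension buffer. Alternatively, treat the miniprep with RNase A and column-purify it, since digested RNA still absorbs.
2. Quantify both with a dsDNA dye such as Qubit, or compare linearized samples against a mass ladder.
3. Transform equal amounts into DH5α, expecting counts within about twofold. If the gap persists, check for nicked plasmid or a toxic insert.

Then repeat with active Cas3 included, normalizing each target/empty ratio to the no-spacer strain.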